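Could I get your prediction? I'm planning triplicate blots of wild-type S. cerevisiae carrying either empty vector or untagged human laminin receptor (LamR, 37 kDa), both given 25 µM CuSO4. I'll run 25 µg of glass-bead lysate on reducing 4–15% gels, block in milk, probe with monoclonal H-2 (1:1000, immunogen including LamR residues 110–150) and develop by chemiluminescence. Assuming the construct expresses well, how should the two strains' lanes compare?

I'll follow LamR from the cytoplasm, where it is made. Glass beads should release it whether it is free or ribosome-bound. Some could aggregate and leave with the debris, or be clipped by proteases, but with good expression and cold lysis with inhibitors, nearly all would have to disappear to empty a 25 µg lane. Reducing SDS treatment then frees the monomer, which should transfer readily.

At the antibody step, I wonder about yeast's own homologues, Rps0A and Rps0B. They are abundant, and residues 110–150 lie in the conserved region, so cross-reaction is possible, although a monoclonal needs its particular epitope preserved. To mislead me, the yeast protein would also have to migrate with LamR. It lacks much of the human C-terminal extension and is only about 28 kDa, a gap that a 4–15% gel resolves. Any native band would also appear in the empty-vector lane, which received the same copper.

I expect a clear band at roughly 37–43 kDa in the LamR strain, with no matching band in the empty-vector strain. If H-2 does recognise Rps0, both lanes will have an additional band near 30 kDa, which would not change that reading.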